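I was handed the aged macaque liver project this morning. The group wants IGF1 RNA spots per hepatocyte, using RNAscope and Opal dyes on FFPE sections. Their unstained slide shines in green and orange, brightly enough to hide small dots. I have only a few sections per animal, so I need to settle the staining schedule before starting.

My habit would be to photobleach during pretreatment, but that impairs staining, probably because alkali attacks the RNA before probes bind. I would undercount IGF1. Bleaching last endangers the Opals. So I'll hybridize, finish AMP1–3, and then bleach, when the trees can withstand it. That means fresh 4.5% hydrogen peroxide with 24 mM NaOH in PBS, over a white lightbox for 30 minutes. I'll rinse thoroughly before any HRP goes on. Support is thin and comes from kidney tumor, so I'll first compare PPIB counts on spare liver with and without bleaching.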